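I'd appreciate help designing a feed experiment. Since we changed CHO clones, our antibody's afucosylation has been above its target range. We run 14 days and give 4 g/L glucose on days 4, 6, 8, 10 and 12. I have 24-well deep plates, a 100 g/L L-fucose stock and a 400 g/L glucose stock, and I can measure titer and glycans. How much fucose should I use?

Replace 8, 17, 33 and 67% of the glucose mass with fucose at all five feeds, and keep glucose-only controls. A few millimolar on top of your existing feed could show nothing even if your clone can respond.

For a replaced fraction f, each liter of culture needs 40 × f mL of fucose stock and 10 × (1 − f) mL of glucose stock. Scale these to your wells and equalize volumes with sterile water.

Track glucose, viability and osmolality, as fucose provides little energy. If glucose runs out, reduce f, because topping up alters the proportion under test.

Subtract high-mannose glycans from total afucosylated glycans before normalizing to controls. Then pick the lowest fraction that reaches your target at acceptable titer. It will probably be mid-range, and going higher can cost roughly a fifth of your product.

Other groups have had uneven results, and it is unsettled whether ratio, dose or timing matters most. Include wells with identical fucose feeding plus the entire 4 g/L glucose to check. Confirm your choice in pH-controlled bioreactors, where the shift may be considerably larger.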